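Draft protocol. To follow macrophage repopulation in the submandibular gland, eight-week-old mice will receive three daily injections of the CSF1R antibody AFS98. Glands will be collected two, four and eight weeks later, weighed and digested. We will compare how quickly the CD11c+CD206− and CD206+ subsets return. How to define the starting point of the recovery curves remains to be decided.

Comments. Comparing recovery requires knowing how far each population fell. A short interruption of a signal can remove one established cell type and leave another, even when both needed it to form. Cells that never left then look like cells that came back quickly.

Here, plentiful CD206+ cells at two weeks could be misread as fast repopulation. AFS98 markedly depletes the CD11c+ subset, but CD206+ outcomes vary between labs from relative sparing to heavy loss, for unknown reasons. Each curve therefore needs its own measured origin.

1. Pilot your exact dose and route in a few mice, with isotype controls, collecting shortly after dosing ends.
2. Count each subset in absolute numbers per gland.
3. Confirm the losses in sections stained for IBA1 and CD206.
4. Start each curve from that subset's count, and report repopulation only where numbers first fell.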